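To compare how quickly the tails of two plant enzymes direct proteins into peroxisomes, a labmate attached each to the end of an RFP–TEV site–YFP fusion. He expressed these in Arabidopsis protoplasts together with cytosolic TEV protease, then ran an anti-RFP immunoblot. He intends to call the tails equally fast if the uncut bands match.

Matching bands could conceal a large difference. Plant peroxisomes also import folded complexes, so TEV probably enters with the fusion and cuts it there. He should check by imaging live protoplasts at equal protease levels, because RFP cut inside stays inside. After background subtraction, he should divide mean RFP in YFP-marked peroxisomes by mean cytosolic RFP to get B, then compare f = Bv/(Bv + 1 − v). He must measure v, the peroxisomal volume share, in these cells, leaving out the vacuole and chloroplasts. Higher f means faster import.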